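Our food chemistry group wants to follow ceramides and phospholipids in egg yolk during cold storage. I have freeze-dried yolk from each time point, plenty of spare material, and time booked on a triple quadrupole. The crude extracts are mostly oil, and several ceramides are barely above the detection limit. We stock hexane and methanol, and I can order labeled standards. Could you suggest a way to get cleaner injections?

Partition the oil into hexane, but keep the methanol nearly dry. The familiar 95% methanol retains phospholipids well while sacrificing over half the ceramide signal that anhydrous methanol would give. At 2% water, the sacrifice is nearer a quarter, and most triglyceride still leaves. No chain length can be assumed safe.

Spike deuterated ceramide and phospholipid standards into the yolk before extracting. Combine dried extract from roughly 3 mg with 2 mL of hexane and 1 mL of methanol containing exactly 2% water. Give it three 30-second vortexes and a five-minute spin. Evaporate the bottom phase under nitrogen at 30°C, then redissolve it at a higher concentration than your crude extract allowed.

Yolk is very fatty, so these expectations need checking. Run spare extract in triplicate with 0%, 2% and 5% water, measure both phases, and pick the driest mixture that removes enough oil.

If ceramides remain weak, back-extract the hexane with fresh methanol phase. With a fraction f recovered per pass, n equal passes theoretically recover 1 − (1 − f)^n. Recheck oil carryover afterward, and avoid extra hexane washes, which should remove more ceramide.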